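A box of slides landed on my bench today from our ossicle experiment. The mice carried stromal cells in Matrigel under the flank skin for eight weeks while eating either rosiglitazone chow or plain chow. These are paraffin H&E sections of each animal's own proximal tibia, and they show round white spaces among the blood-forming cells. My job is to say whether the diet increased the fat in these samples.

Could these spaces be anything other than fat? That worry applies inside a Matrigel graft, where unresorbed gel may pass for adipocytes and I would want perilipin and a lipid stain first. But my sections are native tibia, and the gel was under the flank skin. This is ordinary marrow, where smooth, round, empty profiles are an accepted readout of fat cells. I will code the slides, outline the same region below each growth plate, skip sinusoids and tears, and compare adipocyte area per marrow area between diets using the H&E I have.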